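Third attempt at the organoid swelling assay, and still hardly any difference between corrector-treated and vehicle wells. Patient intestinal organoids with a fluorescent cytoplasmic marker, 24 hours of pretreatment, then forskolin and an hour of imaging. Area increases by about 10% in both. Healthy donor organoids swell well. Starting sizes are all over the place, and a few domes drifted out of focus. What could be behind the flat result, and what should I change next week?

My best bet is too little CFTR rescue, since healthy organoids swell well.

- Check the genotype. Correctors won't rescue alleles that make no protein, and F508del responds weakly without a potentiator. Try 3 µM each of elexacaftor and tezacaftor for 24 hours, then 3 µM ivacaftor with 5 µM forskolin.
- The compound may have degraded. Use fresh stocks and run a known responsive F508del line. If that fails too, suspect the drugs; if it swells, suspect your patient line.
- Imaging noise could hide a small effect. Seed evenly sized fragments in small domes, prewarm the plate on the stage, normalise each well to time zero and exclude unfocused wells.

If it stays flat, image for two to three hours and check whether CFTR inhibitors block that 10%.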